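How can a broken receptor appear to bind its growth factor? Anchor it on agarose beads and add FGF1, a factor that can stick to the beads themselves, though nobody knows why. Everything retained gets credited to the receptor. A mere support can take a share of your sample.

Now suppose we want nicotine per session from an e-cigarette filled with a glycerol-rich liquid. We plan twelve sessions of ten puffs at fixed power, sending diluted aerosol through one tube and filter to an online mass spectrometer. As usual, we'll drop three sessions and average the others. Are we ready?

Once more, scarce molecules meet plenty of surface that may detain them. Read nicotine for FGF1, and tube and filter for beads. This time we measure what gets past, so we would underrate the device.

With heated tobacco, nicotine can come through weaker and later on successive sticks, even when cigarettes read steadily, probably because deposits form a growing sink. There, the sticks to trust are the earliest on a clean path.

For our e-cigarette that's only a suspicion, so test it before dropping anything. Start clean, run all twelve sessions, and plot yield and nicotine's lag behind a volatile gas. If both hold steady, long runs are fine. If they drift, see whether cleaning restores them, and use short runs, keeping sessions from the first until just before the drift begins.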